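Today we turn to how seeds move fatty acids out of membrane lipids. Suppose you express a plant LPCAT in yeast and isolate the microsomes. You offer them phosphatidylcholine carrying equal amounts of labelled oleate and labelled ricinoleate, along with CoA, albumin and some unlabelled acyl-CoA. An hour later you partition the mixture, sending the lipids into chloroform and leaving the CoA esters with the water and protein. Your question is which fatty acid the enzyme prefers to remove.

Count the free fatty acids in the chloroform as well as the CoA esters. Separate them on a thin-layer plate, and for each acyl group add the two counts, subtract the empty-vector total, and divide by specific radioactivity. That is your transfer.

Why bother? Yeast brings its own thioesterases, which cut ricinoleoyl-CoA roughly five times as fast as oleoyl-CoA. Albumin widens the gap by sheltering oleoyl-CoA while doing little for the hydroxy ester, and your unlabelled pool offers no rescue. So expect about four fifths of the released label to be free ricinoleic acid. Look only at esters and you will announce a preference for oleate, when the enzyme removes ricinoleate several times faster.

You might object that a phospholipase would make free acid too. So add DTNB, in excess over free thiols, to scavenge CoA. If release needs CoA, both products dwindle to traces. Simply withholding CoA won't settle it, since hydrolysis of the added acyl-CoA supplies more. Remember that we infer the short-lived intermediate, and in another host you should test its stability afresh.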